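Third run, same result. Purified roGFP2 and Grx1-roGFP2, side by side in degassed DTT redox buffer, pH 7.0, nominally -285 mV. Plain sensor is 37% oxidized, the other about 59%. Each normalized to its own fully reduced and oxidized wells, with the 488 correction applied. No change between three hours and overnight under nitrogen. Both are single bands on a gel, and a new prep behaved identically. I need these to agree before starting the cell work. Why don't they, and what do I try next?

Most likely both readings are right and the fusion has a more negative midpoint. Your numbers imply about -278 mV for plain roGFP2 and -290 mV for the fusion, which is the direction and size to expect with Grx1 on the N-terminus. Grx1 can't shift an equilibrium by catalysis, but attaching a domain can alter the stability of the sensor's disulfide. The overnight result and new prep argue against slow equilibration or a bad batch.

- The shift may vary with the construct, so titrate both proteins at eight to ten potentials from -320 to -250 mV, fitting midpoints and plateaus freely. Parallel curves about 12 mV apart, with slopes near 30 mV per tenfold change in oxidized/reduced sensor, indicate a real shift. If they merge after refitting, it was normalization.

- Check the endpoints in the same run, because an incompletely oxidized reference inflates the calculated oxidation. Desalt away any reductant, compare 1 and 5 mM diamide, and confirm that 10 and 50 mM DTT give the same reduced spectrum.

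- Sequence both plasmids if you haven't, since a mutation or different GFP variant would survive a new prep and look normal on a gel.

If it's still ambiguous, trap with NEM and compare oxidized fractions on a nonreducing gel.

They don't need to agree before you start the cell work. If the offset holds, confirm it in GSH/GSSG buffer, use the fusion's measured midpoint, and calibrate the endpoints in your cells. Borrowing the customary -280 mV would make your potentials about 10 mV too oxidizing.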